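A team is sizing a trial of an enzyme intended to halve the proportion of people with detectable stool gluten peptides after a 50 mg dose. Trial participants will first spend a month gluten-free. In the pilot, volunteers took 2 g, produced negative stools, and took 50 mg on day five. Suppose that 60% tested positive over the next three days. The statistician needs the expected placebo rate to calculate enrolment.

Using 60% directly would probably overstate the placebo rate and leave the trial too small.

Question 1. Why might the pilot rate be too high despite the negative stools?

Peptides from 2 g emerge intermittently and can return a week or more later, at concentrations resembling those from 50 mg. Every pilot positive lies within the earlier dose's window, so none is securely attributable to the small dose. Trial participants will lack that extra source.

Question 2. How much could this change enrolment?

With independent sources, true detection is p = (q − c)/(1 − c), where q is observed positivity and c is carryover probability. If c were 0.20, p would be 0.50. Detecting a fall from 50% to 25% takes roughly 40% more participants than detecting one from 60% to 30%.

Question 3. What should the team do before fixing the number?

Carryover frequency is poorly known, so they should measure c in volunteers given only 2 g, under identical sampling and negative-stool rules. Better still, they could pilot 50 mg alone after the gluten-free month.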